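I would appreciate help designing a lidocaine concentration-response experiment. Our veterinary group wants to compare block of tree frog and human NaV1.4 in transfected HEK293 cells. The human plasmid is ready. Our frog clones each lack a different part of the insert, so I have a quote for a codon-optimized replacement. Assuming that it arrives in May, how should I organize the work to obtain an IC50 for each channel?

Most people would accept that quote and regard the cloning as solved. However, software that tunes codons for expression can leave a sodium channel gene just as troublesome in E. coli, perhaps by retaining repeats or hidden promoters. Your IC50 depends on having intact DNA, so I would organize the work in three stages.

**Redesign the gene.** The goal is the same protein from DNA that resembles the original as little as possible. This has rescued poison frog NaV1.4 after conventional optimization failed. Read the native sequence straight from cDNA amplicons, since your clones are unreliable. Swap each codon for the synonym sharing the fewest bases with it, and use distance from any unsuccessful version as the tiebreaker. Then remove newly formed repeats, possible promoters, extreme GC regions and strings of rare codons. Rank the drafts by matching bases over total coding bases, and pick the lowest that is practical to make. Check its translation and have the quote reissued with optimization switched off.

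**Prove that it is stable.** Regrow the clone and confirm that nothing has changed. Digest and sequence in full every batch you will transfect. There is no known identity threshold that guarantees success, and the evidence from other frogs is slim, so this is your real test. If a conventionally optimized copy turns up meanwhile, screening additional colonies at 30 °C in a stabilizing strain is worthwhile, but give up on it when independent clones repeatedly rearrange.

**Measure block.** Establish that the frog current clearly exceeds that of mock-transfected cells. It may be much smaller than the human current without anything being wrong with the plasmid. Then apply a range of lidocaine concentrations, using the same voltage protocol for both channels, and fit the fraction of current remaining. Recoding preserves the drug's protein target, although it rules out conclusions about native codon use or RNA regulation.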